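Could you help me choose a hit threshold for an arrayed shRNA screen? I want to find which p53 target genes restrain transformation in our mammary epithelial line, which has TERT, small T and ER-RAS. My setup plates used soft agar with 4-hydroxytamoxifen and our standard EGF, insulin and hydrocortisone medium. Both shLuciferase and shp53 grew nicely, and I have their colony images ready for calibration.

Hold off on the threshold, because your negative control is growing too. Constant supplementation can mask p53's restraint, so real hits would disappear into the background.

Rinse both lines in unsupplemented medium and embed them with 4-hydroxytamoxifen. Keep EGF, insulin and hydrocortisone out of the base, cell layer and overlay for three days, then resume complete feeds with inducer. Evidence for this schedule is narrow, so run continuously supplemented wells alongside. If shLuciferase colonies become scarce while shp53 colonies stay abundant, calibrate and screen under that schedule.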